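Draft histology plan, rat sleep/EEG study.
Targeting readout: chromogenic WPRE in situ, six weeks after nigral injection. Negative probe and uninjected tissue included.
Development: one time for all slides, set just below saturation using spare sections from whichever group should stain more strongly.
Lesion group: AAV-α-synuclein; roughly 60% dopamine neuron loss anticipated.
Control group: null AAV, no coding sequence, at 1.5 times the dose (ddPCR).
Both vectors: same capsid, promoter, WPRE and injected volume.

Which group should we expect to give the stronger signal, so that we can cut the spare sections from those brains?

A 1.5-fold dose in the controls, set against 40% dopamine neuron survival in the lesion group, suggests a control signal nearly four times stronger. That calculation assumes that total signal determines saturation and that a genome of either vector yields the same amount of WPRE RNA.

Chromogen saturates locally, in the most heavily labeled cells. Losing 60% of dopamine neurons reduces the stained area, but survivors and transduced nondopaminergic neighbors may still stain intensely. Preferential death of the highest expressers could lower that peak, though by no predictable factor. Much of the apparent fourfold advantage therefore has little bearing on development time.

The dose advantage remains, and the shared capsid and volume make large differences in tropism or spread unlikely. However, ddPCR counts vector genomes, whereas the stain chiefly reports accumulated RNA. One vector makes a translated α-synuclein message, and the other makes a transcript with no intended reading frame. Despite the common promoter and WPRE, these RNAs can differ in processing, nuclear export and stability. The null transcript could accumulate poorly, and just a twofold deficit per genome would outweigh its higher dose. The lesion group could thus stain more strongly, although the design does not establish that it will.

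A wrong guess would affect every slide. If development is extended to bring weak control sections near saturation, lesion sections could be overdeveloped, blurring the boundaries used to judge targeting. The negative probe and uninjected tissue reveal background, but cannot rank the two vectors. Comparing them directly costs only a few more sections from brains already being cut.

Neither group can safely be named the stronger in advance, so cut spare sections from both, using matched nigral levels near the injection in two or three animals each. Develop them together in one short time series. Whichever group's darkest cells approach saturation first sets the time, and if the groups are indistinguishable, the darkest section sets it. Stop just short of that point for all study slides.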